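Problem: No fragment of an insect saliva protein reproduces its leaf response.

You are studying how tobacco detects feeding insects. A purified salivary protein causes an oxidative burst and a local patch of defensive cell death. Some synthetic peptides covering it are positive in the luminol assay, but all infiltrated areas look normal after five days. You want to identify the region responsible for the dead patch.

The burst-positive peptides may already contain it, because segments that fail to kill when free can kill on a carrier. Express them behind His-tagged maltose-binding protein (MBP), purify without cleavage, and infiltrate well above the parent protein's half-maximal concentration, typically at 1 µM. Include identically purified MBP and the full-length fusion. Add the matching peptides to check for this effect, which is documented in only one fungal family. If a short fusion kills, continue trimming in that format. Exclude a segment only when its intact fusion repeatedly matches MBP while a longer one kills.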